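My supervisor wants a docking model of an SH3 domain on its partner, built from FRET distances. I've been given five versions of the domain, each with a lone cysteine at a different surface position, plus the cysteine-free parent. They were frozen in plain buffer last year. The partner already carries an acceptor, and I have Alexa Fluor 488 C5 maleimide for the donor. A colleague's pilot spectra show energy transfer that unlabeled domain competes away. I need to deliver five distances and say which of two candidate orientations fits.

Each distance will be assigned to a residue, so the model depends on the donor really being there. The pilot can't tell me that. Dye scattered over lysines could also transfer energy and be competed away, and I would turn an average over unknown positions into a false restraint.

It could easily happen here. These cysteines may have oxidized into dimers, and such dimers can resist TCEP. A long incubation would then yield fluorescent protein through the slow reaction with amines. Here is my order of work.

First, I'll run all five on a nonreducing SDS gel, untreated and after 10 mM DTT for 30 minutes at room temperature. Any remaining band at twice the monomer mass means adjusting time or concentration. The evidence for TCEP failure is narrow, coming from full-length cytochrome b5, so I can include TCEP lanes and believe what I see.

Second, I'll reduce each batch under whichever conditions left essentially pure monomer. I'll desalt carefully so that DTT can't use up the maleimide, then immediately add five equivalents of dye for two hours at room temperature, pH 7.4, and clean up. The parent gets identical treatment and should come out nearly colorless.

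Third, I'll divide A493 by 72,000 M⁻¹ cm⁻¹ and the path length, expecting about one dye per domain. If it's low, I'll revisit reduction and desalting instead of forcing the reaction. A glowing dimer band that collapses with DTT would mean misplaced dye.

Fourth, I'll submit tryptic digests for tandem MS, since intact mass won't give position. The search needs +698.099 and +716.110 Da (hydrolyzed) on cysteine, lysine and the amino terminus.

Only variants labeled solely on cysteine go forward. For those I'll measure the transfer efficiency E in the complex, calculate r = R₀(1/E − 1)^(1/6), where R₀ is the Förster radius, and compare the two orientations.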